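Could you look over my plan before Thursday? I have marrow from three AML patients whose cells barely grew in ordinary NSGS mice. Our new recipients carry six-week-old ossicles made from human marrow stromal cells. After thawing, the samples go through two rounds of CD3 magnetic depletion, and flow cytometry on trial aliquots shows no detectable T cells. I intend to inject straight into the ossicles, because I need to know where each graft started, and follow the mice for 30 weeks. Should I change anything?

Go ahead with the ossicle injections. That route causes trouble when unsorted, poorly engrafting AML has only had a brief incubation with the anti-CD3 antibody OKT3. Coated T cells may escape clearance in a niche and cause graft-versus-host disease before the leukemia establishes. Such samples should go intravenously, which colonizes ossicles about as well. Your depletion physically removes the T cells, so you have no reason to switch.

1. Confirm depletion in each day's preparation, and record which ossicles you inject.
2. Check weight and clinical signs regularly. Stain blood monthly for human CD45, CD3, CD33, CD34 and CD14.
3. Score engraftment as at least 1% human CD45-positive cells bearing CD33, CD34 or CD14.
4. Harvest at about 30 weeks, or earlier at humane endpoints. Analyze each ossicle separately from mouse marrow, since weak grafts may never appear in blood.
5. Confirm patient mutations in sorted blasts.

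Evidence on delivery routes is thin and results differ between labs, so check in your own mice that human CD3-positive cells stay below 1%.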